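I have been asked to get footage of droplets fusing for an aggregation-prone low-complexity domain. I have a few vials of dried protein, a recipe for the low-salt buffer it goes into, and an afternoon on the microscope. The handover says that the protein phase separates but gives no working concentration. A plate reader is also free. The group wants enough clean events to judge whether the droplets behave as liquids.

I should begin at the lowest concentration that gives droplets and work upward in twofold steps, looking for fusion at each. The window may be narrow and only modestly above that starting point.

My instinct was to load the slide heavily. The equilibrium volume fraction is (C − Csat)/(Cdense − Csat), with C the total concentration, Csat the saturation concentration and Cdense the concentration inside droplets. But that says nothing about how the material is divided up or whether it merges. A concentrated sticky domain can lock into tiny beads before I have focused.

For a fair series, I will measure and match each final pH, because leftover acid comes in with the powder. I will also stagger the preparations so that all are equally old when viewed. Then I will measure diameters and divide mergers by total contacts. Those two numbers decide where I film.

The plate reader cannot decide for me. Scattering depends on droplet size as well as count, so the cloudiest well may never fuse, and a faint one may be heavily overloaded. If a strong sample looks clear or frozen, I will halve its concentration with the same buffer and give it several minutes. It may turn cloudier as larger droplets appear. If they still only stick, I will halve it again.

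Should the group accept an additive, yeast RNA at 20 ng/μL is worth trying. I would judge that under the microscope too, since fusion can return with little change in turbidity.

I will not label anything an aggregate without the dilution check and a parallel thioflavin T trace, and I will keep filming within the trace's lag phase.

Support for this pattern is limited and its mechanism is unsettled, so my own series has the last word. Any new salt, pH, construct or preparation means repeating it.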